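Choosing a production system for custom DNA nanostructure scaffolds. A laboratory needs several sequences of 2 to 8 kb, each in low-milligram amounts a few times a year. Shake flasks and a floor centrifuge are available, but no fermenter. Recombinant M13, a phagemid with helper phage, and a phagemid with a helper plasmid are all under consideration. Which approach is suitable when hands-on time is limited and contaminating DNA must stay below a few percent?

Use a phagemid with a helper plasmid. It needs no timed infection, and a helper lacking the phage packaging signal contributes very little contaminating DNA.

1. Clone each scaffold into a phagemid. The backbone normally becomes part of the product, so the shortest designs may need a minimal vector or one such as pScaf that excludes it.
2. Cotransform a recA strain with a compatible helper, such as M13cp, and freeze verified stocks.
3. Grow in 2×YT with both antibiotics, using 500 mL per 2 L baffled flask, for 18 to 24 hours at 30 °C. Budget for about 1 mg per litre until a 50 mL pilot gives the real yield.
4. Clear the culture twice, then precipitate with 4% PEG 8000 and 0.5 M NaCl.
5. Treat the resuspended particles with DNase I and RNase A in magnesium-containing buffer to remove host nucleic acids. Add EDTA, extract and ethanol precipitate.

Check purity on a gel against a dilution series, since a lane containing 2% of the main load provides a useful contamination benchmark.

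Helper phage is the fallback for constructs that yield poorly, although packaged helper DNA can exceed your limit. If you use it, infect at the final volume near OD600 0.6, since expanding an infected culture can lose the yield. Some systems tolerate dilution, so compare small diluted and undiluted cultures before taking that shortcut. Recombinant M13 usually yields most, but only suits scaffolds of about 7 to 8 kb that can consist mainly of phage sequence.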